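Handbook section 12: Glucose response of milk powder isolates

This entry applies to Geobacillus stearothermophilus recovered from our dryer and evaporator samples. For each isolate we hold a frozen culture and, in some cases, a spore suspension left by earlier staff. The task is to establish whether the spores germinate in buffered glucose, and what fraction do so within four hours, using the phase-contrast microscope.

The governing rule is to activate once. Ethanol purification and heat each activate these spores, but heating at 100 °C after ethanol can reduce an almost complete response to 5% or less. Washing in between does not prevent this.

1. Read the history of any existing suspension. If it was cleaned in ethanol, do not heat-activate it. If there is no record, grow fresh spores, since a negative result would be ambiguous.

2. Sporulate three independent cultures for four days at 55 °C. Harvesting on day one or two, or a 5 °C shift, can eliminate the response. Waiting seven days can cost the lactose response.

3. Wash with water and divide each crop into four tubes. Leave A untreated as the baseline, and expect little from it.

4. Give B 50% ethanol for one hour at 25 °C and four water washes. Give C 30 minutes at 100 °C, then ice. These are the two alternatives for routine use.

5. Treat D like B and then like C. This tube serves only to check whether the loss occurs in your isolate, because the rule rests on few strains.

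6. Incubate all portions at 55 °C in buffer with and without 100 mM glucose. The blank reveals changes unrelated to sugar.

7. Classify 100–150 spores at zero and four hours. Count both dark and grey ones as germinated, since germination reduces brightness.

8. Report the germinated fraction p of n spores with its standard error, √[p(1−p)/n]. Enter values under about 5% as below quantification, because they rest on very few spores.

9. Plate unresponsive samples on rich agar, as they may still be alive. Consult B and C before calling an isolate glucose-negative.

10. Use one successful activation for later time courses. Repeat the comparison for milder heating, reversed treatment order or assays in milk, where the outcome is not established.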